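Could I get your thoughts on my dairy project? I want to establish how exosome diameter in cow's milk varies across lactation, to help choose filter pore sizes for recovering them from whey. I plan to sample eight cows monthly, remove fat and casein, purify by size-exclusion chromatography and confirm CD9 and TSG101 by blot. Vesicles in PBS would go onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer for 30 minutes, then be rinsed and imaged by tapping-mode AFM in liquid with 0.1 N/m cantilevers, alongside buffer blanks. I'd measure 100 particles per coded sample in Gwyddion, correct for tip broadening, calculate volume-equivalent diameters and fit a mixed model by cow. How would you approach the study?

What matters for a filter is the size of a vesicle in suspension, so I am tracing how that relates to the object under the tip. Liquid imaging avoids drying, soft cantilevers limit compression, and tip correction addresses lateral broadening. Fat and casein removal followed by size exclusion should reduce contaminants, although the blots cannot identify each imaged particle. Repeated sampling with a mixed model suits the lactation question.

The surface gives me more pause. Activated acid groups will anchor vesicle proteins, but half the thiol mixture is octanethiol, which makes the surface appreciably hydrophobic. Lipid membranes can spread on such surfaces, leak, or rupture into patches. Simple flattening would be harmless if volume were conserved, which is what the equivalent diameter assumes. However, a membrane can barely stretch, so a spherical vesicle that flattens substantially must lose water. Its calculated diameter then comes out too small, and if larger vesicles collapse more readily, they may disappear from the count altogether.

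None of the planned checks would reveal this. The blots describe the sample before deposition, the blanks contain no vesicles, and the remaining particles could look like convincing domes. Because membrane composition may change across lactation, differences in spreading could even appear as a consistent size trend in all eight cows.

I would keep the sampling and purification, but replace octanethiol with a hydrophilic diluent, such as a short hydroxyl- or oligoethylene glycol-terminated thiol, with a lower share of acid groups, roughly one in ten. Before the monthly series, I would also compare AFM diameters with cryo-electron microscopy on split early- and late-lactation samples, to establish whether the volume conversion holds. I am fairly confident that the present surface risks undersizing the vesicles, though less sure that it would distort the trend across lactation.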